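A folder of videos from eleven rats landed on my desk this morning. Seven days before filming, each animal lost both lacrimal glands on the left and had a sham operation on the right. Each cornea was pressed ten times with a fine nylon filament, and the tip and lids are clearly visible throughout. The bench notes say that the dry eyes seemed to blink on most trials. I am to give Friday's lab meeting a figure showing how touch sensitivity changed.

I need to know when those blinks began. At this stage, dry eyes can blink less under pressure but often on release, so pooling could make reduced responsiveness look like hypersensitivity. I will mark contact and lift-off, then calculate sensitivity as 100 × presses with closure beginning between those frames / valid presses. Presses with a blink only immediately after lift-off get their own percentage. My figure will show both scores and their sum against sham. Evidence for the reversal is slim, and this comparison will show whether our rats have it.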